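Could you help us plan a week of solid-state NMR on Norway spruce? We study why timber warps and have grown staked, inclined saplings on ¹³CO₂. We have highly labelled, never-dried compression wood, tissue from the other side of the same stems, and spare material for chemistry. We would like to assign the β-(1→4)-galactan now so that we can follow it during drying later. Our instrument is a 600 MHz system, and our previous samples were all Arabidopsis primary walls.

Expect this galactan to behave differently from that in Arabidopsis. In compression wood it tends to be immobile and disordered before any drying, with broad lines buried under cellulose. Mobility selection and INADEQUATE then give incomplete assignments. That picture rests on young plants of a single pine species, so begin by testing your spruce.

1. Compare a 1D cross-polarisation (CP) spectrum with direct-polarisation spectra at 2 s and 20 s recycle delays. If sharp galactan signals are favoured at 2 s, direct-polarisation INADEQUATE is suitable. If the carbohydrate signals remain broad, continue below. Extra water is unlikely to narrow them.

2. Collect a 2D ¹³C–¹³C CP proton-driven spin diffusion spectrum of the compression wood at room temperature and 12 kHz spinning. Use a 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition. Above all, set the mixing to 30 ms. This mostly connects carbons in one residue, whereas 400 ms reaches adjacent polymers.

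3. Repeat this exactly on the opposite wood, your galactan-poor reference.

4. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect dimension.

5. Take slices from both at the galactose C4 positions, which are 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones.

6. For each position, compute compression slice − k × opposite slice. This is what uncovers the galactan. Start with the k that matches cellulose C4 at 89 ppm, try values on either side, and accept only peaks with stable positions.

7. Read off the shifts, checking that each difference shows a full galactose pattern. Backbone C1 should lie near 105 ppm, C2, C3 and C5 between 72 and 76 ppm, and C6 near 62 ppm. They will still be broad.

8. Confirm galactan enrichment in your spare material by sugar analysis, immunolabelling or solution-state HSQC.

Use the differences only for assignment. Opposite wood contains some galactan and varies in other polymers, so their intensities will not tell you how much is present.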